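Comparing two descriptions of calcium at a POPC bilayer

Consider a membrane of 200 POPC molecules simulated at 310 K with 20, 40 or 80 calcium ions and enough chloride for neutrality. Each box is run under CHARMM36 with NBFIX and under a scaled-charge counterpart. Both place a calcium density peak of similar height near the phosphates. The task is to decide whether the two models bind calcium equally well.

Equal depth does not imply equal binding. NBFIX suppresses direct coordination while allowing hydrated calcium to linger among the headgroups. Binding is therefore measured by contact. In every frame, count each ion lying within 0.325 nm of any phosphate or carbonyl oxygen once, then divide the average by 200. Plot the result against bulk concentration, taken as 55.5 M times the ion-to-water ratio far from the bilayer. On POPC, expect much lower values with NBFIX. Membranes containing phosphatidylserine require carboxylate oxygens in the selection and need not follow this order.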